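A chemist naturally assumes that a contrast agent has the same potency per molecule at every concentration. Some peptide-bearing agents grow more potent when concentrated, probably by clustering, so a single fitted slope exaggerates their performance when dilute.

A crystallographer likewise assumes that an enzyme contains the zinc added to it. If it has retained the lighter metal manganese, refinement conceals the mismatch by lowering the site's occupancy. Each analysis protects an untested premise by distorting an adjustable number.

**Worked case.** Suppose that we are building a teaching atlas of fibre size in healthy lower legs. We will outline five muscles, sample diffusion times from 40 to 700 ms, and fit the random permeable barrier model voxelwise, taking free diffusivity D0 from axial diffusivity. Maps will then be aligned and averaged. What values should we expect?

The premise here is the value of D0, while diameter and permeability are the counterparts of slope and occupancy. The direction requires knowledge of muscle, where axial diffusivity is probably an overestimate. Expect diameters that are too small, possibly by tens of micrometres, and permeabilities that are too large. Averaging will preserve the bias, and the atlas will still look credible, as would one made from random parameters.

To correct the plan, obtain D0 from unconstrained fits to each subject's region-averaged radial diffusivity. Calculate the cohort's ratio to axial diffusivity above 50 ms, usually near 0.9, and rescale each subject's axial value accordingly. Limit the membrane time scale to 350–750 ms for mapping. Omit permeability from the atlas, because it would chiefly display D0 and those limits.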